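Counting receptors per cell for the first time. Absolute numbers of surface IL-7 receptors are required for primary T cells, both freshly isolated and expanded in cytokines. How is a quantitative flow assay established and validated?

Use a saturating PE-conjugated anti-CD127 antibody calibrated against Quantibrite PE beads, ideally with a verified 1:1 conjugate. Measure CD127 because the other chain, CD132, is shared with several cytokine receptors.

1. Titrate on fresh T cells and choose a concentration on the plateau, confirming that doubling it adds under about 10%.
2. Stain 200,000 Fc-blocked cells in 100 µL for 45 minutes at 4°C, with viability, CD3, CD4, CD8, CD45RA and CCR7 markers. Acquire unfixed.
3. Run beads at identical settings each session and fit log fluorescence against log PE molecules.
4. Convert cell signals and subtract each population's own fluorescence-minus-one background, since expanded cells are more autofluorescent.
5. Validate specificity by blocking with excess unlabelled antibody. Overnight IL-7 at 10 ng/mL should also lower the signal.
6. Run a frozen reference donor in triplicate on three days, aiming for variation below 15%, and set the detection limit from blocked samples.

Expect thousands of sites on resting cells and often far fewer after expansion. IL-7, IL-2 and IL-15 all lower CD127, so standardise the time since feeding. Washing and resting an aliquot overnight without cytokine shows how much recovers.

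Report antibodies bound per cell, since bivalent binding can undercount receptors up to twofold. If no 1:1 conjugate is available, use Quantum Simply Cellular beads, keeping to one calibration system throughout.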